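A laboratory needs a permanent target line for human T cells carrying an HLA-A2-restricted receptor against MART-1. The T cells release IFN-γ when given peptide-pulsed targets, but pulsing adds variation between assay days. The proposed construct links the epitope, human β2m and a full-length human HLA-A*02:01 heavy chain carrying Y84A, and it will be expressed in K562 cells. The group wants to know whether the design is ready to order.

The design can be ordered as drawn. It is a conventional single-chain trimer, in which Y84A opens the end of the groove to accommodate the peptide linker.

There is reason to hesitate when HLA-A2 α1 and α2 are joined to mouse H-2Kb α3. Built with mouse β2m and either Y84A or a disulfide trap, that chimera can fail to stimulate even a proven receptor. Its best-supported starting design uses human β2m, native Y84 and H74L, although which change matters is unknown. Here, however, the heavy chain is human throughout and is paired with human β2m. The concern about the chimera gives no reason to alter an established, fully human format.

Transduce the K562 cells, and prepare a matched line presenting an irrelevant epitope. Confirm surface expression by staining for HLA-A2, then compare killing and IFN-γ release against both lines, with peptide-pulsed targets as the positive control. A response confined to the MART-1 targets qualifies the line for routine use. Because the peptide is tethered, these assays will not measure natural antigen processing.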